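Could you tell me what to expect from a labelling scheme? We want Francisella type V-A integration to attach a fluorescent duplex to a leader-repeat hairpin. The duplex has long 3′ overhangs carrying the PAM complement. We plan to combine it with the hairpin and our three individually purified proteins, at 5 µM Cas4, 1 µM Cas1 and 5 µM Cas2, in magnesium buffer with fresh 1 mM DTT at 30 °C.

The usual fear is that Cas4 will be inactive for lack of reductant, but your fresh DTT covers that.

What catches my eye is that the enzyme preparing the substrate and the enzyme using it arrive together. That arrangement relies on the second letting the first work. If it interferes instead, the intermediate never forms, and a set of healthy proteins makes nothing.

Your intermediate is the trimmed duplex, which Cas4 must make for Cas1 and Cas2. Expect no detectable labelled hairpin. You could easily blame the dye and start buying alternatives that would fare no better.

Although Cas1 activates Cas4 in some type I systems, with these separately purified proteins it switches the nuclease off, even when the PAM complement is present. It may alter Cas4 by binding it, or it may shield the DNA.

So incubate about 10 nM duplex with 5 µM Cas4 alone for 30 minutes at 18 °C. Only then add Cas1, Cas2 and the hairpin, and allow 30 minutes at 30 °C. Free Cas4 can destroy the duplex, so first run a titration and time course, and choose conditions where shortened DNA persists. If your scheme needs the proteins added together, co-express and co-purify all three, and give that complex 30 minutes at 18 °C with the duplex before adding the hairpin.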